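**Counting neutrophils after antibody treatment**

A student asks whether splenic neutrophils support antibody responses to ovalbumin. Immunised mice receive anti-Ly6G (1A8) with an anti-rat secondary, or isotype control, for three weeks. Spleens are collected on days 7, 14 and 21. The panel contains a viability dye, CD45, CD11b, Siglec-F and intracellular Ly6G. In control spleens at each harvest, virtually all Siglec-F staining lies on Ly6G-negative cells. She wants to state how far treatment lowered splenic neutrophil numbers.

An ordinary total neutrophil count at each harvest answers this question.

A total can mislead when it combines sizeable populations that respond differently. The mouse nose, for example, holds both Siglec-F+ and Siglec-F− neutrophils, and weeks of this treatment may suppress the former more reliably. Nasal counts therefore need splitting at every timepoint. Evidence for that difference is limited and varies among laboratories, so anyone studying the nose should compare both subsets with their own controls.

Here the tissue of interest is spleen, where Siglec-F+ neutrophils are scarce, and the student's staining agrees. Her Siglec-F+ cells lack Ly6G, which identifies them as eosinophils. There is no appreciable Siglec-F+ neutrophil population for a total to conceal, so she proceeds as usual.

1. Prepare a suspension from each whole spleen, handling all groups alike, and count the viable leukocytes.
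2. Apply the viability dye and surface antibodies. Then fix, permeabilise and stain Ly6G. The injected antibody covers surface Ly6G, so surface staining alone would make surviving cells appear to be gone.
3. Gate live, single CD45+ cells, followed by CD11b+ cells positive for intracellular Ly6G.
4. Multiply the neutrophil fraction of live leukocytes by the viable leukocyte count to obtain neutrophils per spleen.
5. For each day, calculate percentage depletion as 100 × (1 − mean treated count / mean control count), using controls from that same day.
6. Report frequencies, absolute counts and depletion with a confidence interval, which can be obtained by resampling mice within each group.

She can then read the antibody responses against the depth and duration of depletion. If neutrophils returned partway through, an unchanged response would not exclude a later role for them. Her figures describe the spleen, and a claim about any other organ would require sampling it.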